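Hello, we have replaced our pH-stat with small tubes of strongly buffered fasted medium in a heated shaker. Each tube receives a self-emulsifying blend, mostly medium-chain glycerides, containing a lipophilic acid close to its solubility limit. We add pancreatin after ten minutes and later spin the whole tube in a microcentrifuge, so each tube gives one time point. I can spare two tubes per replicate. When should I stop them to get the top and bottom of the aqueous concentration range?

Stop one tube just before pancreatin would go in, and stop the other about 5 minutes into digestion with lipase inhibitor. Spin them identically and avoid any oil above the pellet.

Undigested droplets remain in the supernatant, making the first reading high. Early digestion can send drug into dense oil and precipitate, from which it partly returns, so a tube stopped at an hour may overstate the minimum.

Support for this timing is limited to one acid and its salts. Check it once with a series of tubes stopped at different times.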